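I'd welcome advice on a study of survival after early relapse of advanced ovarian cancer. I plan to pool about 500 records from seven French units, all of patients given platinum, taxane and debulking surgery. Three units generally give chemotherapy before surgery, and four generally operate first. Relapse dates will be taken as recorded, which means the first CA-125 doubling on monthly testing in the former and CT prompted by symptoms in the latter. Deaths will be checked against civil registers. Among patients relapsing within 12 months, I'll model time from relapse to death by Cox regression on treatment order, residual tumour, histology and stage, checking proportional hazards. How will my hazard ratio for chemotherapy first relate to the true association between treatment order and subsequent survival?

Survival after relapse depends on when you start the clock. CA-125 usually rises before ovarian cancer causes symptoms, typically by roughly three to five months. Monthly testing therefore dates the same relapse earlier than symptom-prompted CT, adding that interval to measured survival even if the date of death is unchanged.

In your study, those extra months go mainly to patients given chemotherapy first. They are substantial when survival after early relapse is only around a year. For illustration, identical patients might appear to survive 14 months in one group and 10 in the other, giving a hazard ratio near 0.7 if hazards were roughly constant. The 12-month cutoff probably pushes the same way, since CA-125 testing admits slower relapses that the other units would record too late to qualify.

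Your hazard ratio will therefore be biased downward, in favour of chemotherapy first. It could create a benefit or hide real harm. Ordinary differences between hospitals might push either way, but this one is systematically tied to treatment order. Your covariates, death registers and proportional hazards check will not remove it, and stratifying by centre would leave only the few patients treated against local custom to inform the comparison.

Re-date relapse and reassess eligibility using one definition available in all seven units, if the records permit. Otherwise, analyse survival from diagnosis in all treated patients, without selecting on relapse, accepting that this answers a broader question.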